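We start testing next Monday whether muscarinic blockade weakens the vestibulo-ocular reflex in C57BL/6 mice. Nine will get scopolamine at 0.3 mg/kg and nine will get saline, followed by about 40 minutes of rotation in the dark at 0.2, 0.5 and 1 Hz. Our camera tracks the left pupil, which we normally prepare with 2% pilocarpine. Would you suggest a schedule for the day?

The most important change is to add brimonidine 0.2%/timolol 0.5% (Combigan) to your pilocarpine for all eighteen mice, baselines included. Scopolamine occupies the sphincter receptors pilocarpine acts on, reportedly leaving the pupil too wide to track. Carbachol has the same weakness. Brimonidine instead cuts noradrenaline release to the dilator. Treating everyone keeps the drops from confounding your comparison.

This schedule is unvalidated, so try it first under scopolamine in darkness and settle on the smallest effective dose.

1. At injection, put 1–2 μL of Combigan on the left eye and wick off the surplus.
2. At five minutes, repeat with pilocarpine.
3. At about twenty minutes, start recording, using identical timing in both groups and finishing within ninety minutes of injection.
4. Correct calibration for pupil diameter, then calculate gain as eye amplitude over table amplitude.

Monitor alertness and temperature, since brimonidine can sedate and timolol can slow the heart. In saline pilots, check gain against pilocarpine alone. If tracking is clean, low gain under scopolamine may well be real.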